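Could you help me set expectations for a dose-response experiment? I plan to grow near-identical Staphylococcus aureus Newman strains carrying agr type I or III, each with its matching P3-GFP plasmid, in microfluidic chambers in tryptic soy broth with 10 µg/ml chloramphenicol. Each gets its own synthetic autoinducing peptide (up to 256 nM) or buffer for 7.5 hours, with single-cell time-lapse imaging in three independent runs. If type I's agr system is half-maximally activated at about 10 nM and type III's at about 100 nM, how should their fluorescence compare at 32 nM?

Type I should be clearly brighter, since 32 nM is about three times its half-maximal concentration and only a third of type III's. A simple saturation curve puts them at roughly 76% and 24% of their respective maxima. A steeper response, with a Hill coefficient of two, gives about 90% and 10%.

That comparison could mislead if the plasmids failed to follow chromosomal agr activity. However, plasmid P3 is driven by the same phosphorylated AgrA as chromosomal P3, and your strains share their background, medium and selection. Copy number and GFP maturation should therefore affect both similarly. Erasing the gap would take a strain-specific bias of about threefold or more, which nothing here suggests. Subtracting the buffer signal and scaling each strain to its fitted maximum will also handle modest brightness differences.

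The straightforward expectation holds. At 32 nM, type I should be mostly activated and type III only weakly so, with type I roughly three times brighter above background, or more if the curves are steep.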